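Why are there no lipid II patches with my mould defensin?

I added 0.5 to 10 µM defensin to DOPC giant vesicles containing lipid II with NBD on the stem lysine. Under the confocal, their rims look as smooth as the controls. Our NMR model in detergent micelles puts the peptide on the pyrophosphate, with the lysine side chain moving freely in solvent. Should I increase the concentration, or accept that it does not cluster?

Move the dye first. Lysine labelling can give a completely negative image with ligands that engage the pentapeptide, and your model does not exclude that. Detergent can misrepresent the membrane interface, and the side chain can keep moving while the stem backbone is held rigid.

To label the tail instead, phosphorylate omega-azido undecaprenol and convert it to azido-lipid II with MraY, MurG, UDP-MurNAc-pentapeptide and UDP-GlcNAc. Combine 0.1 mM product with 0.3 mM NBD-alkyne, 0.1 mM copper sulfate, 0.5 mM THPTA and 1 mM ascorbate in 1:1 water/methanol. Leave it overnight at room temperature in darkness, purify on DEAE cellulose and quantify by phosphate assay. Then repeat your titration with about 0.4 mol% probe.

Whatever you see, check for assembly by atomic force microscopy on bilayers with and without 1 mol% unlabelled lipid II. Before accepting a negative, also compare binding to labelled and unlabelled lipid. The evidence for this artefact is qualitative and comes from one ligand, and whether the dye blocks binding or later assembly is unknown.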